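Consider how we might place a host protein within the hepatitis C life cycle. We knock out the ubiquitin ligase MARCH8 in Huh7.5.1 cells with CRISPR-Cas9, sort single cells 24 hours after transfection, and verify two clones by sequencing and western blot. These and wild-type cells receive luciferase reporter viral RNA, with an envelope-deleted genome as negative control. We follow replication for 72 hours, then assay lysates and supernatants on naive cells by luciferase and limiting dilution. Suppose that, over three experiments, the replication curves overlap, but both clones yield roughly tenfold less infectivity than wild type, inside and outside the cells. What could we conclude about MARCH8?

Let's follow the virus through the cell. Delivering RNA directly bypasses entry, and the overlapping luciferase curves tell us that delivery, translation and replication are comparable. The envelope-deleted genome gives us the background for transfer without infectious particles. If release alone were blocked, we would expect intracellular infectivity to hold steady or accumulate. Instead, both pools fall tenfold, placing the defect at or before the formation of infectious particles.

Could we be looking at off-target edits or clonal quirks? Huh7-derived clones do vary, and our wild type has not been through the same sorting. However, that variation commonly shows up in permissiveness for replication, which is unchanged here, as it would hardly be in generally unhealthy cells. Sorting at 24 hours also leaves little time for division, so our clones are probably independent editing events. Both would need an unrelated defect that spares replication yet cuts particle production by the same large amount. A shared guide could hit the same off-target gene twice, but that gene would have to be disabled in both and happen to control assembly. Their verified loss of MARCH8 is much the likelier explanation, and restoring guide-resistant MARCH8 would be the natural confirmation.

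We can reasonably conclude that MARCH8 is dispensable for RNA replication but supports efficient production of infectious hepatitis C virus in these cells, most likely at assembly or envelopment rather than release. We haven't yet distinguished fewer particles from less infectious ones, shown that ligase activity is required, or tested entry.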